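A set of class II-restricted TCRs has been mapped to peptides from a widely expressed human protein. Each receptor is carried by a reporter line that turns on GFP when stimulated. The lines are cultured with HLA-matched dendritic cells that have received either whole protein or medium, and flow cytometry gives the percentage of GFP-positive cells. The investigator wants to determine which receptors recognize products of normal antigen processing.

A reporter responds to peptide-HLA complexes regardless of whether the presenting cell swallowed the protein or synthesized it. The controls follow from that fact.

1. Let b be the signal that needs no HLA, e the epitope supplied by the presenter's own protein, and a the epitope supplied by loading. With a rising, saturating response f, unloaded wells read U = b + f(e), and loaded wells read L = b + f(e + a).

2. The usual test, L/U, assumes that e is negligible. As e grows, the denominator rises while the numerator meets a ceiling. The ratio approaches one, just as it would for an epitope that is never generated.

3. Separating those cases requires an estimate of b with presenters present. Treat unloaded cells with HLA-blocking antibody or isotype, each at 10 µg/mL. Then E = U(isotype) − U(blocked) approximates f(e), falling short if blockade is incomplete. Reporter-only wells reveal tonic activity.

4. Define the loading effect as A = L − U, and apply the same antibodies to loaded wells to verify HLA dependence.

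5. Subtraction cannot undo saturation, so A also needs measuring lower on the curve. Use the same donor's monocytes or blood mononuclear cells, which present more weakly. Pair 50,000 reporters with 50,000 dendritic cells or monocytes, or 300,000 mononuclear cells. Supplying protein as immune complexes improves uptake.

6. Set thresholds for A and E from replicates and an irrelevant TCR. A blockable A indicates processing of added protein. A large E means the receptor should be retained and its A read on quieter presenters. A peptide-only response suggests poor processing only when baselines are low and the protein preparation activates another reporter.

7. Finally, E does not identify the peptide, and the frequency of endogenous activation is unknown. Test the source by knockdown and with donors sharing only the restricting allele. For proteins the presenters do not express, this explanation is unavailable.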